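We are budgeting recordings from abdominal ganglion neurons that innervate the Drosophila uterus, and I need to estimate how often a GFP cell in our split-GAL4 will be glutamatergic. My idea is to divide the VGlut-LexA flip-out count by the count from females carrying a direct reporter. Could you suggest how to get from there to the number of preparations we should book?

That ratio may not be your chance of hitting a glutamatergic cell. Transmitter intersections in this ganglion can collectively outnumber their parent by nearly two to one, even when VGlut alone falls below it. Keep your two counts as separate results.

Measure the share in the genotype you will record from, for example by combining GFP detection with a validated VGlut in situ probe. Divide double-positive cells by all GFP cells to get p. If you pick cells without bias, n glutamatergic recordings take about n/p successful recordings. Book preparations from that figure, allowing for your usual failure rate.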